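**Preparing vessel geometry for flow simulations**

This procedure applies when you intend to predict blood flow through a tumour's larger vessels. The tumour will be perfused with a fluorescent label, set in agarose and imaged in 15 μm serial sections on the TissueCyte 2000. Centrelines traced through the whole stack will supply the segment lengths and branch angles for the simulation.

1. **Cast spherical fluorescent beads, about 90 μm wide, around every tumour.** In this preparation the TissueCyte 2000 keeps successive planes within roughly 20 μm, but the ends of a stack separate laterally by up to a few hundred microns. That skews the lengths and angles feeding your simulation, even when vessels look continuous.
2. **Locate and link bead centres in consecutive sections.** Slices of a sphere are concentric, whereas vessels really do travel sideways and cannot serve as references.
3. **Fit all plane offsets together.** Use least squares on the bead displacements, weighted by inverse variance so that uncertain centres count less. Hold one plane fixed.
4. **Plot both axes against depth, region by region.** Negligible offsets need no correction. Regional disagreement calls for investigating rotation, deformation or stitching, which translation cannot repair.
5. **Subtract shared offsets and inspect beads excluded from fitting.** They should no longer slant.
6. **Verify any reported vessel tilt independently.** The bead test misses tissue movement within the gel and errors common to all beads.

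Export centrelines to the flow solver once the stack passes.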